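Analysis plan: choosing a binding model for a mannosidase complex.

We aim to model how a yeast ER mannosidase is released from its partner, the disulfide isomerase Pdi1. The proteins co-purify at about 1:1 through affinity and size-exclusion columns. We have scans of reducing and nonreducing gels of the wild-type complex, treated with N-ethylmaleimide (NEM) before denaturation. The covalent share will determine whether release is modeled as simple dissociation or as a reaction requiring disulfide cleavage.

Before choosing a model, we will compare the wild type with complexes whose Pdi1 resolving cysteine, the second in the active site, is changed to alanine. That cysteine can evade NEM, apparently through burial, and cut the intermolecular bond during unfolding. The existing scans could thus understate linkage severalfold, regardless of NEM dose, and wrongly favor simple dissociation.

Each active site will be mutated separately, and only adducts migrating like the wild-type adduct will count. All samples will receive 20 mM NEM for 10 minutes at room temperature, then nonreducing SDS buffer and 5 minutes at 95°C. Apparent linkage will be 1 − (nonreduced monomer ÷ reduced monomer) at equal loading.

If mutant linkage approaches the associated fraction, we will remove the mannosidase's suspected linking cysteine. Loss of co-purification from a stable protein will support the cleavage model.

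Wild-type linkage will enter the analysis only as a minimum. Because the mutation can stabilize a transient bond, we will run predictions from that minimum up to the associated fraction and flag conclusions that change.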